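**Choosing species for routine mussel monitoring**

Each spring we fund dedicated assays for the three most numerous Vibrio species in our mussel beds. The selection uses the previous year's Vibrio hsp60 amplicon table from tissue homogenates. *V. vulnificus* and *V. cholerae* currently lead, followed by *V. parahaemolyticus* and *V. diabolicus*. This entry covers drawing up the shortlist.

1. Treat both leaders as probably inflated, perhaps twofold. Each carries hsp60 on both chromosomes, and primer affinity may contribute, so simply halving is insufficient.
2. Extract and sequence even and uneven counted-cell mixtures of the candidates, because evidence across protocols is thin.
3. Divide read share by cell share in the even mixture to obtain efficiencies.
4. Divide sample shares by these efficiencies and renormalize, confirming that this recovers the uneven mixtures.
5. Shortlist from the corrected shares, since *V. diabolicus* can be undercounted severalfold and might belong first.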